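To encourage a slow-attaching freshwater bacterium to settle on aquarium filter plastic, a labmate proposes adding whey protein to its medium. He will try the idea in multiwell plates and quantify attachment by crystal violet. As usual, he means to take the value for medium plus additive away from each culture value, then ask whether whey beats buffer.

I would make that subtraction conditional on the raw data. When PLL lectins are added to weakly attaching Photorhabdus laumondii TT01, the cultures end up paler than sterile medium given the same protein, which may reflect dye adsorbing non-specifically to plastic. A blank like that implies negative biofilm and cannot be the background under the cells. Were whey to act similarly, an oversized blank could erase the very gain he hopes to see.

He needs whey cultures, equal-volume buffer cultures and sterile versions of both, with three or more wells each, handled identically on one plate. Before doing any arithmetic, he should check each sterile group against its culture.

If either is clearly higher, he should subtract neither, and avoid recording negatives as zero. One reasonable course is then to compare the cultures' raw absorbances, with the sterile results reported next to them. A tie would mean no detectable staining change, rather than proof that whey does nothing. I approve the pilot with that check added, and would move to filter material if whey cultures reproducibly outstain buffer cultures.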